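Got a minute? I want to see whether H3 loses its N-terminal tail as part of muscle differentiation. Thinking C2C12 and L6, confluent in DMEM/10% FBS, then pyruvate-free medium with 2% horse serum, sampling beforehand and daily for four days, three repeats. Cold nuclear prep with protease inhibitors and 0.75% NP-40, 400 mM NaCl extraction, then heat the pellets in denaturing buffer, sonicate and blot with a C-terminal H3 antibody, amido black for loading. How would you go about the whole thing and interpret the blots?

Let's follow H3 through the prep. At 400 mM NaCl, nucleosomal H3 stays in the pellet, so we're blotting the right fraction. The C-terminal antibody sees both intact and tail-clipped protein, and on a 15% gel we'd look for a discrete band roughly 2 to 3 kDa below full-length H3.

Could the medium switch cause clipping through stress alone? We still supply glucose and glutamine, so losing pyruvate is a mild change, and 2% horse serum is the usual differentiation cue. Some cells will die early, but washing removes most of them. To mislead us, stress would have to produce a sustained band that tracks myotube formation in both lines, which is unlikely in healthy cultures. We can check that timing with myogenin, myosin heavy chain and photographs of fusion.

Could clipping happen during extraction? Myotubes have a different protease complement, so that would also look like a time trend. Cold handling and inhibitors should keep it small, and we can confirm this once by lysing parallel day 0 and day 4 dishes directly in hot SDS.

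So we run it as planned, loading equal histone amounts by amido black and measuring the lower band as a fraction of total H3 in each lane at unsaturated exposures. If that band is scarce at day 0 and grows with differentiation in both lines, we read it as N-terminal clipping of a fraction of chromatin-bound H3 accompanying myogenesis, with most H3 probably remaining intact. An antibody to the extreme N-terminus should miss it. If the cells fuse without a band appearing, clipping is absent or below detection. Showing that differentiation requires clipping would then take an experiment that blocks it.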